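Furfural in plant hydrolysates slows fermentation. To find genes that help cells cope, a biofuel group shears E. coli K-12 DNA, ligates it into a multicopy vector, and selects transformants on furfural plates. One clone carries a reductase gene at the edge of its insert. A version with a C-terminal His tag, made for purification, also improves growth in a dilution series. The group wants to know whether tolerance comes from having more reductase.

The necessary test follows from how the clone arose.

Shearing ignores gene boundaries, so a fragment can lack a gene's stop codon. Ribosomes then continue into the vector. Since three of 64 codons are stops, random sequence would add roughly twenty residues, although the actual vector and frame determine the tail.

Selection sees only growth. It recovers the clone whether the benefit comes from abundance or from that new ending. The His construct also changes both abundance and ending, so its agreement cannot separate the explanations.

It follows that you must establish what was selected. Read across both cloning junctions, check for the native start and stop, and translate any continuation into the vector.

It also follows that you need a construct that changes abundance alone. Put the complete, untagged reductase gene, with its native expression signals, into the same backbone. Plate it on furfural alongside both existing constructs and empty vector.

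Similar tolerance supports extra normal enzyme as the cause. Failure points toward the altered ending, which you check by reconstructing the selected fusion. Sequence alone cannot predict which outcome you will get.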